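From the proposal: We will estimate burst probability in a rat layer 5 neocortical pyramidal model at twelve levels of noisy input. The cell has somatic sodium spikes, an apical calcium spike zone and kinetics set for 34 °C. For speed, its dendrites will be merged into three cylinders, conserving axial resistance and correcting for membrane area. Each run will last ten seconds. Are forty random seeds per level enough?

Review: The number of seeds depends on how often the cell bursts, and that depends on two spike generators whose separation you are about to change. Merging branches shortens a tree, and an area correction gives back membrane without giving back distance. Generators brought close together probably stop acting independently, and a whole firing mode can vanish.

In a Purkinje model the casualty is tonic firing, but in neocortical pyramidal models it can be bursting. With a short trunk, your apical calcium spike may fail even if you raise the calcium conductance. Forty seeds could then give a very precise estimate near zero for a cell that ought to burst readily.

Before budgeting runs, compare somatic and apical voltages with the full model in every firing mode. If one is missing, insert a long, thin cylinder between the soma and the chain, with the dendrites' active and passive properties. This can rescue a Purkinje model where extra dendritic load does not, but treat it only as a candidate for your cell. Tune its length at your own axial resistivity, recomputing the area correction each time. Search in both directions, since an overly long dendrite can also abolish bursts. Then choose the seed count from pilot runs at a length that reproduces all the modes.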